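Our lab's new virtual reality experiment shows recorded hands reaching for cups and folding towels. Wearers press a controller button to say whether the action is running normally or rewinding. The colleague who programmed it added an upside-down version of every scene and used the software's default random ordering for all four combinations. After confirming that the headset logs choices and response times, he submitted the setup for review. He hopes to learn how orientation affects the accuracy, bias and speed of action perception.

The default ordering is the main thing to change. Wearers must decide whether an action is normal while a much more obvious abnormality comes and goes. They may drift toward "normal" for upright scenes simply because those look right. Readjusting to each flip may also cost time, particularly for inverted scenes. Both effects would be easy to mistake for properties of action perception.

The revised procedure should be as follows.

1. Put upright scenes in one block and inverted scenes in another, with a break between them. Orientation then stops distinguishing one trial from the next.
2. Start half the wearers on each block, so that practice and fatigue do not favor one orientation.
3. Within blocks, shuffle equal numbers of normal and rewinding actions.
4. Use identical recordings in both orientations. Note any with a strong directional cue, which could affect answers as blinks do in face videos.
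5. Enable the buttons only when the action finishes, to equate viewing time.
6. For each wearer and orientation, find H, the proportion of forward actions called normal, and F, the proportion of rewinding actions called normal. Compute sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal.
7. Compare d′, c and log response time across orientations, and check whether the differences depend on the starting block.
8. Compare each c with zero. Negative values mean a preference for "normal", which may remain in both blocks.

A real sensitivity advantage should survive this change, whereas differences created by mixing should diminish. The reasoning comes from talking faces, where the mechanisms remain hypotheses, and it is untested for hands in a headset. To check it, he can allocate wearers at random to the original or revised version, keep trial counts equal, and test whether version interacts with orientation.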